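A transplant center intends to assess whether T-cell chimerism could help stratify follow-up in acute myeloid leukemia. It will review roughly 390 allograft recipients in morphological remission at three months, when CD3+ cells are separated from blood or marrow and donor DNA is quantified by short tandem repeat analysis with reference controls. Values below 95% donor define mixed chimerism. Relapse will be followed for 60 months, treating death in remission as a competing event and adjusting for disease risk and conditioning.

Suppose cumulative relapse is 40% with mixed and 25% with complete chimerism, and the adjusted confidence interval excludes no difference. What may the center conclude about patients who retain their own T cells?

Let's start with what we measure, which is recipient DNA in the CD3+ fraction. Leukemia also carries recipient DNA, so could we simply be detecting blasts that slipped through the separation?

We can put rough numbers on that. Morphological remission means fewer than 5% marrow blasts, and usually far fewer in blood. If our fraction is 95% pure and the contaminants resemble the starting marrow, blasts contribute at most about 0.25% of its DNA. We need more than 5% to call mixed chimerism, roughly twenty times as much. Blasts would have to be strongly enriched, and AML generally lacks surface CD3. Contamination might tip an occasional borderline sample, but it is unlikely to produce this relapse difference.

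We should also ask whether retained T cells cause relapse. They could reflect weaker donor alloreactivity or T-cell depletion, and adjustment cannot settle that. A useful marker, however, need not be a cause.

So we can conclude that patients in remission with mixed T-cell chimerism at three months have a higher five-year relapse incidence, about 15 percentage points before adjustment, and that the association persists after accounting for disease risk and conditioning. That supports evaluating closer follow-up for them, although it does not show that converting them to full donor chimerism would prevent relapse.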